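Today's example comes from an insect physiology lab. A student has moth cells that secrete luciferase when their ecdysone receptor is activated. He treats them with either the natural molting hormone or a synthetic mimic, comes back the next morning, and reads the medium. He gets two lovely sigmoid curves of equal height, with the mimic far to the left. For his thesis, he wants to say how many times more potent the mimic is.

A pharmacologist would notice at once that the luciferase has been piling up all night and was read only once. Were both curves still sliding left that morning, or just one? You can't tell from their shapes. If one compound acts slowly, it can keep gaining ground long after its partner has nearly finished, and the gap might be ten times different at another hour. We have few examples to go on, so he has to check his own cells.

Have him run the whole dilution series early and late, with everything else matched. He needs both plateaus each time, and two spare logs at the dilute end. For each compound, divide the early EC50 by the late EC50. Now compare the logs of those shifts over independent experiments. If they match, one ratio covers that interval. If they don't, he adds times and reports a ratio for each.

Then have him give each compound at its overnight EC80 and follow an early response transcript. That tells him which starts sooner, although it won't tell him why.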